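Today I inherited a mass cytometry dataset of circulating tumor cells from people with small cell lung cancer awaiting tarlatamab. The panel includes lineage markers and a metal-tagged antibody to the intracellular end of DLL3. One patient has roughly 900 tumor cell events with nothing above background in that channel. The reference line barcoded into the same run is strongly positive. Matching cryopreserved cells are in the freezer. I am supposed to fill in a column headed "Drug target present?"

What does this channel actually count? It counts tags attached to DLL3's tail, while the drug engages the part outside the membrane. A differently spliced tail could leave all 900 events blank in a tumor that tarlatamab can still attack. The reference line shows that the conjugate works, but it makes its own transcripts and cannot vouch for this patient's.

So I cannot enter "no". My entry will read: "Cytoplasmic epitope not detected. Extracellular domain not assessed."

To get further, I need to thaw the matching cells and set some aside for RNA. I will add a validated extracellular DLL3 antibody, on a separate metal, during surface staining before permeabilization. From the RNA, I will amplify and sequence the region encoding the tail, with the reference line for comparison. An overall expression count would hide the isoform.

If the surface channel is positive and the tail is spliced differently, the original result was probably misleading. If both channels are empty and transcript is scarce, I will infer low expression in these cells. I should also tell the team that the frequency of such variants is unknown and that this follow-up has not been validated clinically.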